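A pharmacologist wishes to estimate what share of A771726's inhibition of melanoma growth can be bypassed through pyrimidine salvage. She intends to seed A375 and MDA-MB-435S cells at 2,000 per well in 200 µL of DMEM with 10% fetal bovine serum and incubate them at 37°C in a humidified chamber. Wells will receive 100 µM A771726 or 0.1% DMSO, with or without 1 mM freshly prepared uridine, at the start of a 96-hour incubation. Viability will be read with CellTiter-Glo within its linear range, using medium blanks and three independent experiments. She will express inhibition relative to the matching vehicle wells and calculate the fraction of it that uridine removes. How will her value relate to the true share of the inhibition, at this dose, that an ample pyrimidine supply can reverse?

Let's put supply and demand side by side. A771726 blocks dihydroorotate dehydrogenase, and uridine enters the pathway below that block, supplying UTP and, from it, the cytosine and thymine nucleotides. At 1 mM in 200 µL, we have 200 nmol per well. If each new cell needs roughly 50 to 100 fmol of pyrimidine and we make 50,000 cells, we spend about 2.5 to 5 nmol. Even with breakdown at ten times that rate, most remains, and the concentration stays ample for uptake and phosphorylation. Any modest effect of uridine alone is handled by its matching vehicle wells.

Could serum already be rescuing our drug-only wells? If it contains a few micromolar uridine, 10% serum supplies roughly 0.1 nmol, enough for only a thousand or two new cells. That could slightly delay starvation, but it cannot sustain four days of growth.

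Next we check space. With a settling lag and doubling times of roughly 18 to 30 hours, 2,000 cells become about 15,000 to 50,000. A well holds roughly 50,000 or more of these small cells, so A375 may approach confluence near the end. If controls stalled for a day or more, partly rescued wells would catch up and we would overstate rescue. On these numbers, any slowing should be late and modest, and a look at the day-four controls will confirm it.

So her value should be a reasonable estimate of the true reversible share at 100 µM, with at most a modest upward bias in A375. We calculate it as one minus the ratio of inhibition with uridine to inhibition without it. It describes the 96-hour viability endpoint, and the remainder is inhibition that ample pyrimidine does not relieve.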